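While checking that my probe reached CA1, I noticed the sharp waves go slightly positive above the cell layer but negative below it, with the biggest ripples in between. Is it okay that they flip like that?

Yes, that flip is just what you want to see in CA1. Sharp waves arise when CA3 input excites the apical dendrites in stratum radiatum, creating a current sink and a negative deflection there. The return current around the cell bodies and in stratum oriens gives the smaller positive deflection above. Ripples are largest in the pyramidal layer, close to the reversal.

Use the channel with the greatest ripple power for detection, and one about 150 to 250 µm below it for the sharp wave. Save a ripple-triggered average across channels each session, since a shift in the reversal point is a handy measure of probe drift.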